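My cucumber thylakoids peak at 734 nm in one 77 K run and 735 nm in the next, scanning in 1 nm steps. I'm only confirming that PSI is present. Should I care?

No. A 1 nm difference is a single step of your scan, and the PSI band is broad enough that a little noise will move its highest point from one step to the next. Both 734 and 735 nm are right where PSI with its LHCI antenna should emit in cucumber thylakoids at 77 K.

For your purpose, a clear band there, distinct from the PSII peaks near 685 and 695 nm, is all you need. Report the maximum as about 735 nm and carry on, with no need to repeat the run or recalibrate.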